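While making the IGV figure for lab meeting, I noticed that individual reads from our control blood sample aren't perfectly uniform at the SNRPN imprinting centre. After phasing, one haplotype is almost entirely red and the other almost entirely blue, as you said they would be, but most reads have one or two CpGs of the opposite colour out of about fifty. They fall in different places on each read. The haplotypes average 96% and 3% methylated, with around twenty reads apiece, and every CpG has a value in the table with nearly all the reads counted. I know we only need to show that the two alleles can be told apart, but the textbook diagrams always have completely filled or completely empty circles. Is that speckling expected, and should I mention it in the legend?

Yes, that speckling is expected, and your result is a clean one. One or two discordant CpGs out of fifty is 2 to 4%, which matches your haplotype averages. With 96% against 3% and about twenty reads each, the alleles are clearly distinguished and there is nothing to rerun.

Nanopore methylation calls are wrong a few percent of the time on individual reads, and cells don't maintain methylation perfectly at every CpG either. Both produce scattered exceptions like yours, and you don't need to separate them for this figure. The textbook circles are idealised, and real bisulfite clone diagrams usually have the odd exception too.

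A brief mention in the legend will head off the question. You could write: "Nanopore reads from control blood at the SNRPN imprinting centre, grouped by haplotype (about 20 reads each). Red marks methylated CpGs and blue marks unmethylated CpGs. Mean methylation is 96% and 3%. Isolated discordant calls are consistent with calling error and normal variation between molecules."

If you label the alleles, the methylated one at SNRPN is maternal, though write "inferred maternal" unless you phased with parental data. Putting the two percentages beside the read groups will make the point clear from the back of the room.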